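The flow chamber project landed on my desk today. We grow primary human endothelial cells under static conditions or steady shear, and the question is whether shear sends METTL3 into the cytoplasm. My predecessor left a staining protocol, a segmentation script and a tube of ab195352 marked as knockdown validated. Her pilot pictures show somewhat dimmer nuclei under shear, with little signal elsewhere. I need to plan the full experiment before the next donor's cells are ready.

The usual course would be to reuse the validated antibody and divide nuclear by cytoplasmic brightness, but ab195352 barely stains cytoplasmic METTL3. Protein leaving the nucleus would simply drop out of view, which could explain her dimmer nuclei. Knockdown validation cannot expose this, because it only tests signal that is already there. Nor can a good western blot, since this antibody recognizes both pools after denaturation. A hidden epitope is a possible explanation, but it is unproven.

My most important change is therefore to stain with Proteintech 15073-1-AP, which detects the cytoplasmic pool as well. I will work in this order.

1. I will test a dilution series on normal and METTL3-depleted endothelial cells, looking for the clearest separation in both nucleus and cytoplasm. Diffuse background could otherwise pass for relocated protein.
2. I will prepare a positive control using 5 mM aspirin and 3 mM nicotinamide for 24 hours. That recipe comes from breast cancer cells, so I will include some alongside ours.
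3. I will reserve cultures from each condition for fractionation, then probe total, nuclear and cytoplasmic lysates for METTL3 and compartment markers.
4. If these primary cells tolerate it, I will replace depleted METTL3 with a tagged version and see whether anti-tag and anti-METTL3 signals move together under our fixation.
5. Only after the positive control stains properly will I run the script. Each cell gets (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), with both intensities reported beside it.

I will believe a shift when imaging and fractionation point the same way. Fading nuclei with no cytoplasmic gain and unchanged total protein would send me back to the antibody. This advice rests on a single laboratory's work, so I must check each lot and cell type myself. There is no correction factor for the pilot pictures. If the new antibody is unavailable, I will answer the question with fraction blots.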